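A method that labels every discrepancy a discovery also labels its own errors that way. With enough unremarkable material, those errors can dominate.

In single-nucleus genotyping, amplified transcripts are read to decide which cells carry a mutation. Accepting every well-supported molecule can produce far more mutant cells than bulk DNA allows, possibly because molecules fuse during amplification or their cell barcodes are misread.

In crystallographic screening, binding is detected where one crystal's electron density differs from the average. An enzyme lacking its cofactor may have loose loops that vary between crystals, giving false hits despite excellent diffraction. In both cases, good-looking data conceal another source of discrepancies.

Exercise.

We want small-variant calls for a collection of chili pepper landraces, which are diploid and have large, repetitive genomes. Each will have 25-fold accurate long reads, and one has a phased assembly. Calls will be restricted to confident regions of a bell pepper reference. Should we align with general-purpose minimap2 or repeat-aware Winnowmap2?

Solution. Any consistent difference from the reference will count as a variant, so ask what else produces differences. The reference corresponds to the average crystal, and landrace sequence missing from it to the undescribed loops. Its reads may align to related repeats inside confident regions, looking as well supported as the false mutants. Diversity would be overstated. In maize, this costs more accuracy than polyploidy does elsewhere.

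Choose minimap2 provisionally. The analogies cannot rank aligners, but limited evidence from other divergent plants gives Winnowmap2 lower F1, although they tie in humans. Check this in pepper by aligning both assembled haplotypes to the reference and scoring each aligner in regions that are one-to-one in both. Next, simulate reads at 10-fold and 30-fold coverage. Compare all reads with those having over half their bases from these regions. If missing sequence is to blame, filtering should restore precision, possibly at some cost in recall.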